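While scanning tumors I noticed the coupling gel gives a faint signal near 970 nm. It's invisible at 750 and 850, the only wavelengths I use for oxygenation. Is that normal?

Yes, that's normal. Coupling gel is mostly water, which has an absorption band near 970 nm. Water absorbs at least ten times less at 750 and 850 nm, where it is roughly a hundred times weaker than whole blood, so the gel won't meaningfully affect your oxygenation values. You can keep your current gel and wavelengths, and your existing scans need no correction for it.

If you'd like confirmation for your records, run a spectral sweep on a blob of gel alone. The signal should climb beyond about 930 nm toward a broad maximum around 970 to 980 nm, although your laser's range may end before you see it fall again.

For your next scans, the usual coupling habits matter more than this signal:

1. Use clear, colorless gel, since the dyes in tinted gels can absorb at the short end of the tuning range.
2. Remove bubbles, which cause bright spots and shadows. Spinning the gel in a conical tube at about 1,000 g for five to ten minutes usually clears them.
3. Keep the distance from probe to skin the same between sessions, so the tumor receives comparable illumination.
4. Warm the gel to about body temperature, because cooling reduces superficial blood flow and can change the oxygenation you're measuring.
5. Draw your region of interest inside the tumor, excluding gel and skin. The software can assign plausible oxygenation values to pixels that contain only noise.

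The water band would only matter if you later added wavelengths above about 900 nm, for example to image lipid or water. At 970 nm, a 5 mm layer of gel absorbs about a fifth of the light before it reaches the skin. In that case, keep the layer as thin as your probe's focus allows, correct for that loss, and include water in the unmixing.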